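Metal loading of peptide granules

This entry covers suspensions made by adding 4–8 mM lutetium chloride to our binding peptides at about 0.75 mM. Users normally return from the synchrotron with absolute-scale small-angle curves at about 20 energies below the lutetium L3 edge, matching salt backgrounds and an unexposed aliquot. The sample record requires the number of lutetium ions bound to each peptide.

Resonant scattering registers lutetium concentrated in a granule whether it is coordinated or merely present as salt. Treating it all as bound can overstate loading about tenfold, even with backgrounds subtracted.

1. Extract I_S, I_C and I_R from I = I_S + 2f′I_C + (f′² + f″²)I_R, because these distinguish metal from overall contrast.
2. Build lognormal spheres from peptide·Luₓ, free LuCl₃ and water, giving each solute its own density and volume fraction. This step matters most, because it gives unbound metal somewhere to go.
3. Derive the solutes' number densities and combined electron contrast Δρ, and set L = x·n_complex + n_salt. Fit I_S = Δρ²P, I_C = ΔρLP and I_R = L²P at once, since they share the sphere factor P.
4. Record x alone as the loading, because L includes salt.
5. Profile chi-squared over x with several plausible sets of bounds, because the phases cannot be uniquely separated.
6. Reject any x that requires more lutetium than was added, since it is impossible.
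7. Wash the aliquot's pellet and assay it by ICP-OES and ultraviolet absorbance, because the salt phase is inferred. This ratio takes precedence over a poorly constrained fit.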